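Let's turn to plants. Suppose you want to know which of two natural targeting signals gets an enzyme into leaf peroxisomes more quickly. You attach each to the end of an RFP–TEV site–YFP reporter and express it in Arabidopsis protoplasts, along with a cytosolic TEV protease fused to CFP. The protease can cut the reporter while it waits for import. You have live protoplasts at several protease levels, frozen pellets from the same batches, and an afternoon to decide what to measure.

Most people would blot the pellets and count intact reporter as imported. But peroxisomes swallow folded proteins with their partners, so the protease can probably hitch a ride and carry on cutting. Very different signals could then give matching bands. That entry is an inference, which you can probe by checking whether blots report much less import than images do.

So follow the red. Cut outside, RFP is stranded, and cut inside, it stays inside. Take unsaturated confocal images with fixed settings, find peroxisomes by YFP, subtract background, and divide mean peroxisomal RFP by mean cytosolic RFP. Call that B.

Brightness reflects concentration, so you need volumes. The imported fraction is roughly Bv/(Bv + 1 − v). Estimate v for your own cells from mean peroxisome volume times number per unit volume, counting only peroxisomes and cytosol, because the huge vacuole and the chloroplasts exclude reporter.

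Check that RFP is punctate without protease and diffuse without a signal. Then compare cells with matched CFP and measurable red in both compartments. The larger fraction marks the faster signal.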